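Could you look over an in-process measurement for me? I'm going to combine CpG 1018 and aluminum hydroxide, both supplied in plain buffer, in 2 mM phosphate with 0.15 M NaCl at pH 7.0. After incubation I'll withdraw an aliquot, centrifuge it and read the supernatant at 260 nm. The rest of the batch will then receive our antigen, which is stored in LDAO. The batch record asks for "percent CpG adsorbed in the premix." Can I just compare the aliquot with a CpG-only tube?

Yes, you can. Missing CpG becomes ambiguous when the assayed sample contains LDAO, which at 0.05% w/v takes CpG 1018 out of this saline without any aluminum, even when the liquid looks clear. Findings on that vary among labs, so anyone assaying such a sample should compare aluminum-free recovery with and without the detergent in their own buffer.

Your aliquot comes out before the antigen goes in. It has never met LDAO, and the record asks only about that stage, so the ordinary procedure applies.

1. Make the CpG-only tube at the same CpG concentration, in the same saline.
2. Incubate and centrifuge it exactly as you do the premix aliquot.
3. Read both supernatants at 260 nm against buffer, diluting them equally into the instrument's linear range.
4. Calculate percent adsorbed as 100 × (1 − premix absorbance/CpG-only absorbance).

If the premix supernatant reads one twentieth of the comparison tube, for example, 95% is adsorbed. Enter your value as the premix result and carry on with the antigen addition.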